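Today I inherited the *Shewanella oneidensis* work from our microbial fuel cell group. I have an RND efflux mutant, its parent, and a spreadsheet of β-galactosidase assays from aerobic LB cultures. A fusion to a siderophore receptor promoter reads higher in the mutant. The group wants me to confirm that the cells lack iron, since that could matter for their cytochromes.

If I simply added iron, watched the signal fall and wrote "starved," I could be giving a stress response the wrong name. In *Vibrio cholerae* lacking efflux, high *hutA* in LB comes from CpxR, and the other Fur targets do not move. Iron switches Cpx off there, presumably by repressing siderophore production, and eliminating synthesis does the same. I would expect rescue under either explanation.

That picture rests on one background of another species, so my first job is to find out what regulates our promoter besides Fur.

Next I need breadth. I will pick at least three more Fur targets from separate operons, sample matched mid-log cultures, and divide mutant activity by parent activity for each. A real shortage should lift them together. I will also run a *cpxP* reporter, or another verified Cpx target for this organism.

The strains deserve most of my effort. I need the parent, the mutant and a *cpxR* deletion of each, assayed side by side. If the gap closes without CpxR and the other targets are flat, I will attribute it to Cpx. If several stay high, I can argue for Fur derepression. If only ours stays high, I must look for another regulator.

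Could the panel be flat because my fusions are insensitive? I will try about 130 µM dipyridyl for an hour, with and without equimolar iron. Chelation can trigger Cpx too, so the deletions go into that test.

Then I will compare growth at low and supplemented iron, with and without siderophore synthesis. If stopping synthesis cures poor growth, retained siderophore becomes my suspect.

Today I can tell the group only that expression is up. Even a flat panel would leave open local iron loss from respiratory proteins, and I would have to repeat it in their fuel cell medium.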